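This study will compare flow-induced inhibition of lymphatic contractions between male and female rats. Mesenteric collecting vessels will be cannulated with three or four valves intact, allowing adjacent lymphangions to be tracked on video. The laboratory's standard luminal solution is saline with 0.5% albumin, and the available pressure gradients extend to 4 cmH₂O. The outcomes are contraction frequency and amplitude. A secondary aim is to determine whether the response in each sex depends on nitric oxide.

The standard solution will be modified, because healthy segments of this length rarely show inhibition in it. Both sexes could appear unresponsive, concealing any difference. The likely reason is that vessel resistance limits flow and hence shear.

1. Long segments will receive 1 mM L-arginine in the albumin saline filling the tubing, pipettes and lumen. Most are expected to show reduced frequency and amplitude under flow. Their responses will be reported as arginine-enhanced.
2. Separate two-valve segments will receive no arginine. These usually respond unaided and will supply the comparison of native responses.
3. All vessels will be mounted on resistance-matched pipettes with tips near 100 µm outer diameter, equilibrated for 45–60 minutes at 3 cmH₂O and 37°C, and recorded under albumin-free superfusion.
4. Inlet/outlet pressures will be 3/3, 4/2 and 5/1 cmH₂O, each for two minutes. Inclusion requires recovery to at least 75% of baseline amplitude within ten minutes back at 3/3.
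5. Only the unsupplemented two-valve segments will be retested after 20–30 minutes in 100 µM L-NAME. Arginine competes with this inhibitor, so continued inhibition in supplemented vessels could not demonstrate nitric oxide independence. We will not use 1 mM L-NAME, which weakens contractions over time.
6. Outcomes will be expressed as percentages of each run's baseline. Sexes will be compared within each preparation, with vessels nested within rats. Nitric oxide dependence will be judged from the paired change after L-NAME.
7. If flow has no effect, we will apply 1–10 µM acetylcholine without L-NAME, expecting frequency to drop by about 30%, and then test flow in a short segment. Success in both will point to inadequate shear rather than damage.

Support for this approach is limited, and shear has not been measured directly. A pilot will therefore check long segments with and without arginine on our equipment.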